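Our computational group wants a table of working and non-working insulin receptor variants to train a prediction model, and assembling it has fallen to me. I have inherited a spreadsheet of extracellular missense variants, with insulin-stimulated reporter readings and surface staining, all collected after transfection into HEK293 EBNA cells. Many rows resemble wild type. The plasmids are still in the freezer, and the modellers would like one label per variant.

The model will learn whatever errors I put in the labels, and the rows I trust least are those resembling wild type. A production line can let a defective receptor reach the surface and signal normally. If it does so by assisting folding, I would be teaching the model that destabilising changes are harmless. Those rows stay unlabelled until other cells confirm them.

First, I will retest all of them in an insulin-responsive liver line, for disease relevance, and in unrelated fibroblasts. Apparent failures can go along so that every label has the same basis.

Second, I will annotate buried residues, cysteines and glycosylation sites, where I most suspect hidden trouble.

Third, both hosts need wild type, empty vector, known benign variants, a binding mutant and ideally a mildly misfolding mutant. A host that lets the misfolder through cannot supply "working" labels. Catching the binding mutant is insufficient, as forgiving cells catch it too.

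Fourth, I must see wild type signal above the endogenous background, using subsaturating DNA, serum starvation and wells without insulin.

Fifth, I will adjust for transfection efficiency and score each variant as (variant − empty vector)/(wild type − empty vector), host by host. Plasmids, reporter and schedule stay the same throughout, with surface measurements everywhere.

Sixth, I will place each host's boundary using its own benign and pathogenic controls. A double pass becomes "working" and a double failure becomes "non-working", overriding the spreadsheet. Other outcomes are marked host-dependent or indeterminate and withheld from training.

Finally, I will examine conflicting cases for differences in glycan maturation and the share of receptor at the surface.

I should tell the modellers that this concern has a narrow evidence base and that folding is only a hypothesis. Rerunning EBNA cells alongside the others will separate real host effects from differences between old and new assays.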